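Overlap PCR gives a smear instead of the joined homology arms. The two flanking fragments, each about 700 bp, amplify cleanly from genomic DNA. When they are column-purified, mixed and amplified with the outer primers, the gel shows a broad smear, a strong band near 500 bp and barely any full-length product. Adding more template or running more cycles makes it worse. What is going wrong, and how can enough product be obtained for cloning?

Most likely the outer primers are amplifying a mispriming product faster than the arms can join. A short product wins that competition, and extra template and cycles let partial products prime each other into a smear. A weak or incorrect overlap would make this worse, so first check on paper that the inner ends share 20 to 30 bases in the right orientation, with a melting temperature of about 60 °C or above.

Gel-purify both arms, since columns carry over genomic DNA, minor products and some long primers. Mix about 10 ng of each in a 50 µl reaction with a hot-start proofreading polymerase, and run 10 to 12 cycles without primers, annealing near 60 °C. Use 1 µl of this in a fresh reaction with 0.2 to 0.5 µM outer primers for 20 to 25 cycles. Allow 45 seconds of extension with Q5 or Phusion, and try an annealing gradient from 60 to 70 °C. Add 3% DMSO if the arms are GC-rich.

Alongside, run each outer primer alone on the mixed arms, and both primers on each arm separately. A 500 bp band in any of these identifies the offending primer or fragment. If it needs both arms and both primers, look for a repeat that lets the arms join at the wrong place. Nested primers 30 to 50 bases inside the ends often cure mispriming, provided they carry your cloning tails.

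Once you see a 1.4 kb band, cut it out under blue light, pooling several reactions if necessary. About 20 to 50 ng is enough for a ligation, so even a modest band will do. Sequence the whole cloned insert.

If one more attempt fails, skip the fusion and put both arms directly into the linearized vector by Gibson or HiFi assembly. This needs 20 to 30 bp overlaps at each junction, about 50 ng of vector and a twofold molar excess of each arm.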